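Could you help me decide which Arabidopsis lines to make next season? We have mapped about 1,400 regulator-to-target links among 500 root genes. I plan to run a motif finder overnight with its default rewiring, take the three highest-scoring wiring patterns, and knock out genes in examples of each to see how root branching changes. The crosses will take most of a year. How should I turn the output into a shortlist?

Before committing plants, find out whether the ranking survives a rerun. Rewiring usually builds each network from the last, and can dwell among lookalikes long enough to make an ordinary pattern seem exceptional.

First, see whether the finder scores counts or concentrations, meaning shares of all connected subgraphs of that size. Rewiring shifts that total, so the two may favor different patterns. If you care about extra copies of a circuit, commit to counts and calculate concentrations alongside.

Next, launch four or more differently seeded runs, keeping every network's counts. Compare their histograms, means, standard deviations and shortlists. Where they differ, raise the switches before and between samples and repeat. Patterns that remain unstable are unresolved and cannot justify a year of crosses.

For the others, use p = (b + 1)/(N + 1), where b of N random networks reach your observed value, and multiply by the number of patterns tested. Finally, correlate the finalists' counts across random networks, since your top three could be a single finding. Spend your greenhouse space on distinct patterns that pass every time.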